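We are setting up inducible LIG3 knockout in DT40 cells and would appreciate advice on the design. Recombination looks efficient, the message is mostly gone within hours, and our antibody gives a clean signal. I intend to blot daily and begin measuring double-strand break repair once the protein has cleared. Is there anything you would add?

In these cells, LIG3 function disappears days before its western signal does. Expect almost no extract joining by days 2 to 3 and apoptosis from about day 4, with the band still showing. I would therefore let a ligation assay decide when you start.

Make whole-cell extracts from treated and untreated cultures on days 1, 2, 3, 3.5, 4 and 5, counting apoptotic cells as you go. Give 0.5 to 2 µg of each an hour at 25°C with 50 ng of sticky-ended linear plasmid in ATP and magnesium buffer. Run the deproteinized DNA on a gel, and compare the joined share of total plasmid with serially diluted control. Make sure tenfold more depleted extract still fails and purified LIG3 revives it.

Then measure repair while extracts are inactive and cells are healthy, most likely on days 3 and 3.5. Repair may well be normal, because the tube reaction mostly reflects LIG3, whereas cells also draw on LIG4 and LIG1. Not every lab sees the same pattern, so pilot this with your own cells.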